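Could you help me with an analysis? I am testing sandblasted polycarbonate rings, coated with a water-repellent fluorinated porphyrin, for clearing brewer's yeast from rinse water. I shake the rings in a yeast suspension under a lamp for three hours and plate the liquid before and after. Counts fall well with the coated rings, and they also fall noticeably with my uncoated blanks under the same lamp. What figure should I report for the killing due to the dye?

First, run the coated rings in the dark, because that is the background your treatment actually has. Yeast may stick to rough polycarbonate, but your coating covers that surface. A fluorinated layer can nearly abolish such loss even though it is hydrophobic. Subtracting your blank would then remove a loss that never happened and understate the killing.

Set up coated and uncoated rings, each lit and dark, at least in triplicate. Match roughness, ring number, shaking, temperature and sampling times. For each flask, calculate L = log10(initial count / final count). Then report:

[L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]

The second bracket removes damage from light or heat, assuming that the losses act independently. If the bare runs agree and the coated dark loss is negligible, credit essentially the whole reduction to the dye and list the blank separately.

The evidence for reduced sticking comes from one bacterial strain and one coating, so yeast may differ. If your coated dark loss is substantial, recover and plate the attached cells and compare total survivors.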